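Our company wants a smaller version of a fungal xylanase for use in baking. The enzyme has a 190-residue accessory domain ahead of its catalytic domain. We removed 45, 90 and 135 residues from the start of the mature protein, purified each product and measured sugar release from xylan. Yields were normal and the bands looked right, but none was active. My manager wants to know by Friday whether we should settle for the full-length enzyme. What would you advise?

Ask for one more round of cloning, because an even smaller enzyme may work. Your products still carry 145, 100 and 55 residues of the accessory domain. Any of those fragments could misfold or obstruct the catalytic domain while giving a good yield and a clean band. All three failures could thus have one cause that says nothing about whether catalysis needs the accessory domain.

Locate the linker with a predicted structure and an alignment of related xylanases. Build about three constructs starting at different points within it, leaving the catalytic domain intact and keeping any secretion signal you use. Assay equal molar amounts beside the full-length enzyme and a mock preparation from the empty host. Make sure you can detect a few percent of the normal rate, and repeat any positive result with independent clones.

If activity returns, report its percentage of full length and test it in dough, where the accessory domain might still matter. Recovery is not guaranteed. If every new construct is inactive despite evidence of folding, keeping the full-length enzyme is well justified.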